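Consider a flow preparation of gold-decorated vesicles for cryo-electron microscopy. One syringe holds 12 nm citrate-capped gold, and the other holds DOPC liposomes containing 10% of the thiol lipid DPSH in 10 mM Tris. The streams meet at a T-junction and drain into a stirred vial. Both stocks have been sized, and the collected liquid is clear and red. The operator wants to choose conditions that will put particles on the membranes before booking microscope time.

Membrane charge matters more here than flow rate. A mixer distributes particles through the liquid, but an Au–S bond forms only on contact. The phosphate of DPSH makes these vesicles negative, like citrate gold, and dilute buffer screens their repulsion poorly. Most particles therefore remain free, however well the streams mix.

Measure the vesicles' zeta potential in the running buffer. If it is negative, remake them from DOPC, cationic DOTAP and DPSH at about 65:25:10 by mass, and confirm a positive reading. Combine 100 volumes of liposomes at 3 mg/mL with 220 volumes of colloid at roughly 1 mM gold atoms, then stir for two hours at room temperature. These are batch starting conditions, so adjust the flow ratio to find the highest loading that avoids aggregation.

Before freezing grids, screen by light scattering for a Z-average increase of about two gold diameters, polydispersity near 0.2 or lower, and no extra peaks. Image thiol-free vesicles too. DOTAP can hold gold electrostatically, so particles on a membrane do not prove covalent bonding.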